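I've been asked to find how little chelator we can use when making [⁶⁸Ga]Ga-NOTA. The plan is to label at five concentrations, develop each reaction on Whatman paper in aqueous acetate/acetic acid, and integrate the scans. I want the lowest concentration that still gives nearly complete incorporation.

My leanest reactions should contain the most unbound gallium, so I need to know where that goes. From citrate work, I know some can run near the front on this system and pass for product. Simply integrating could flatter a poor labelling.

Findings vary by lab, so I'll give generator eluate and labelled NOTA a strip each, with our own paper, buffer and spotting. If the eluate stays out of the NOTA zone, I'll carry on. If it enters, I'll change to iTLC-SG in acetate and start the series once both repeated controls show separation.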